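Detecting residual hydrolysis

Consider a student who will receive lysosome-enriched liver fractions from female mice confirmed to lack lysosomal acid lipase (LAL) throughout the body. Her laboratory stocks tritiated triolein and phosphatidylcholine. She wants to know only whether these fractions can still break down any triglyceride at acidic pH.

Most people would emulsify the triolein in phosphatidylcholine and look for fatty acid release, and here that is correct. This emulsion misleads when near-normal rates are taken as evidence of intact LAL, or when wild-type activity is credited wholly to other enzymes. Those tasks call for phosphatidylinositol and Lalistat 2, respectively. Her samples contain no LAL, and she is making no comparison with normal liver.

She should incubate them with substrate containing 300 µM triolein and 45 µM phosphatidylcholine for an hour at pH 4.5 and 37 °C. Release above the ordinary blank shows that acid lipase activity remains.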